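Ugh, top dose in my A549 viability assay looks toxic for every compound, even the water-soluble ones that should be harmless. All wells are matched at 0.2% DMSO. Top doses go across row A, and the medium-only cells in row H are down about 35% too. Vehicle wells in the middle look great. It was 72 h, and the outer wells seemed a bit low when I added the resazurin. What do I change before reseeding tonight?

Change the plate layout, because this looks like edge evaporation. Row H is down without compound, the outer wells lost volume, and all your top doses sit on an edge.

1. Fill the 36 perimeter wells with 200 µL of sterile PBS and use only the inner 60, including for vehicle controls and cell-free blanks.
2. Use 150 to 200 µL of medium per well, keeping cell number and 0.2% DMSO the same and scaling the resazurin to match.
3. Vary dose positions between replicate plates and scatter vehicle wells among them.
4. Leave seeded plates level at room temperature for 20 to 30 minutes so the cells settle evenly.
5. Top up the incubator water pan and keep the plates towards the back, unstacked.

If the top doses still read low in interior wells, look at the cells and check for precipitate. Healthy cells with a low signal suggest assay interference, which you can test by adding compound to already reduced resazurin or by using an ATP readout. Sparse or rounded cells suggest real toxicity, though check that the top dose isn't shifting the medium's pH.

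Leave the old row A values out of your curve fits, since evaporation is too uneven to correct using row H.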